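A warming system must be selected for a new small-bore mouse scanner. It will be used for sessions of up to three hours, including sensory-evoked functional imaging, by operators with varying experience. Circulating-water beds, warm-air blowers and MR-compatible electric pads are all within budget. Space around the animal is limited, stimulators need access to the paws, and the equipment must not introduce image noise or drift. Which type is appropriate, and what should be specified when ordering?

Choose circulating water, heating both the bed and a surrounding shell. It adds no electrical noise and changes temperature slowly, which is forgiving for inexperienced operators. A bed alone must replace the mouse's heat loss through a small patch of skin, which can exceed the roughly 40 to 42 °C nociceptor threshold at normal rectal temperature and might alter sensory responses.

I would put the following in the order:

- The floor and shell should be independently heated to hold the air near 36 °C, with paw ports and ideally a grid supporting the mouse. If space is too tight, specify a heated coil shield and broad, even contact.
- The circulator should sit outside the fringe field and cover about 30 to 50 °C with 0.1 °C stability, using insulated hoses and dripless nonmagnetic connectors.
- Water channels should stop short of the imaging volume, so that flowing water stays out of the images.
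- MR-compatible rectal and skin probes, preferably fiber-optic and calibrated inside the magnet, should provide logging, with rectal feedback to hold 36.5 to 37.5 °C.
- Safeguards should include low-flow and probe-displacement alarms, plus an independent cutoff limiting the bed surface to about 39 °C.
- Acceptance should depend on a phantom EPI run showing no added noise, ghosting or drift with the system on, once equilibrated.

Warm air is better if the bore cannot fit a water system or you need rapid adjustment, but it dries the eyes and can stimulate whiskers and paws. Electric pads are thinnest and suit anatomical work, but share the contact heat problem and need filtered DC power and proof that switching causes no artifacts.

Prewarm for 30 minutes, and calibrate the bath setting against the bed surface, because long hoses can lose several degrees. Hot spots vary by cradle, so check with a mouse in the bore that belly skin over the pipes and back skin both stay near core temperature.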